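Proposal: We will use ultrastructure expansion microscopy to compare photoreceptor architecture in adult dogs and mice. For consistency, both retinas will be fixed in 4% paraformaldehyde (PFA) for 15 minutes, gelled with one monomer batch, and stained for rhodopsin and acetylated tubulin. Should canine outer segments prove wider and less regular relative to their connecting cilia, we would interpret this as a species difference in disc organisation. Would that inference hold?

Review: The design assumes that identical handling gives equal preservation. A minimal treatment developed for one material can fall short in another, particularly in its most delicate regions. Differences in tolerance of the procedure then appear as differences in native structure.

Here the dog tissue may be at a disadvantage. Its outer segments swell unevenly after such short fixation, probably because the disc membranes are inadequately stabilised, while its cilia retain their appearance. Normalising to the cilium therefore removes none of the error. The predicted result could arise entirely during preparation and would not establish a species difference.

Please revise the canine fixation to 3 hours in 4% PFA followed by 24 hours in 2% PFA, applied to the eyecup before punching. This improves outer segment preservation with no detectable loss of expansion or shift in ciliary proteins. Run both schedules on matched mouse tissue, so that fixation and species can be separated. Interpret only those differences that persist in long-fixed dog retina and agree with unexpanded sections.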